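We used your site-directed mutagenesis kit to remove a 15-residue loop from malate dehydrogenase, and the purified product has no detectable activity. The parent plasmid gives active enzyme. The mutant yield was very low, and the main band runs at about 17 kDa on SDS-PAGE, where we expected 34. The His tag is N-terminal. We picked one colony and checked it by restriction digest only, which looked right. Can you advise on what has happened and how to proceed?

The most likely cause is a frameshift at the deletion junction, creating an early stop codon. Losing or gaining a base or two there would be invisible in a restriction digest. The truncated protein would keep its N-terminal His tag and still purify, but half a malate dehydrogenase would be inactive and probably unstable, explaining the low yield.

Sequence the whole coding region of this clone before making more protein, and translate the read to see whether it predicts about 17 kDa. Check your primer design too: it should remove exactly 45 bases without creating a stop at the join. If the design is right, pick four to six more colonies and sequence them, as a correct clone may already be on the plate. If all have junction errors, repeat the mutagenesis with fresh, PAGE-purified primers, since oligos missing terminal bases are a common cause when the ends are ligated. Overlapping primers spanning the junction, with a compatible protocol, or a synthetic gene are good fallbacks.

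If the sequence is correct, the next candidate is proteolysis of a poorly folded mutant, particularly if the deletion lies near the middle. Run an anti-His blot of uninduced cells, induced cells boiled directly in sample buffer, and soluble and insoluble fractions, alongside the parent. Full-length protein that disappears after lysis calls for protease inhibitors and a fast, cold purification. If it is insoluble or already degraded in the cells, try overnight expression at 16 to 18 °C with 0.1 mM IPTG, assuming a lac-controlled vector. If the 17 kDa band has no His signal, it is probably a host contaminant that dominates because expression is so poor. Persistent instability calls for a smaller deletion or a short linker.

Finally, check which loop you removed. The mobile active-site loop carries substrate-binding arginines, so deleting it could leave even a correct, full-length protein inactive. The present prep cannot tell you whether your loop is needed.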